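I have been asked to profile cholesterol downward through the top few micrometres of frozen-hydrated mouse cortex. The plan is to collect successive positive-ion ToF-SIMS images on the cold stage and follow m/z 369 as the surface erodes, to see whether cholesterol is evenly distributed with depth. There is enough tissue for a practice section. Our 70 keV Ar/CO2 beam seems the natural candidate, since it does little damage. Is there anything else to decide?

I need to see grey-matter cholesterol before I can follow it downward, and low damage does not ensure that. In dried mouse brain imaged at low dose, 70 keV Ar/CO2 hardly registers it in the cerebellum, and produces fewer positive m/z 369 ions than harsher 40 keV C60.

What explains that? Perhaps C60 throws out more material, or perhaps it promotes the dehydration that makes this ion. Neither explanation is settled, and I can pick a beam without knowing.

C60's lead isn't established for frozen tissue or depth profiles, and it too can miss grey matter, with results varying by laboratory. Water clusters reveal grey matter clearly and also beat Ar/CO2 in frozen-hydrated rat brain, so they come first.

My starting image will use CO2-doped water at 70 keV, around 20,000 molecules per cluster and around 1e12 ions/cm². On the frozen practice section, I'll give adjoining fresh cortical patches equal doses of water or Ar/CO2 in positive mode. If water's advantage far exceeds the patch-to-patch spread, Ar/CO2 is under-reporting cholesterol. I'll plan the profiles around water.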